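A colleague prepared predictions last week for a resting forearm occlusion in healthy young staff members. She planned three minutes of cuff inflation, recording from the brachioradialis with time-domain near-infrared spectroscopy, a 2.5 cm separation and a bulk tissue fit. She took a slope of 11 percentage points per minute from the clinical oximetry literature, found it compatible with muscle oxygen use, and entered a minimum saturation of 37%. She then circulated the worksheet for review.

Replace the slope with about 4 points per minute, which takes a 70% baseline to roughly 58% if sustained for three minutes. Her figure suits a clinical continuous-wave monitor, but slopes transfer poorly between instruments that sample and model tissue differently. Agreement with an oxygen budget does not validate it, and time-domain depth sensitivity does not guarantee a faster fall. The replacement has limited support, so she should record fat thickness and fit the first minute of a few trial runs. Confirming that the finger pulse disappears will keep her from mistaking a gentle decline for cuff failure.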